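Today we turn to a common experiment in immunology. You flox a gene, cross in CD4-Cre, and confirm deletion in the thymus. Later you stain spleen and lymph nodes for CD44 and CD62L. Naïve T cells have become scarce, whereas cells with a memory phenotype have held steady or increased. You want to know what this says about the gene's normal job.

Your first suspicion should be that the remaining cells still have the gene. Deletion above 99% leaves a few cells untouched. If their mutant neighbors die off and divide poorly, these few expand, raising CD44 as they go, until they may constitute nearly a whole subset. Reading the plot as enhanced memory differentiation would then credit mutants with the behavior of normal cells.

So genotype the population you mean to interpret. Sort naïve cells and both the CD62L-positive and CD62L-negative CD44-high cells. Do it for CD4 and CD8, in young and aged animals, even where frequencies look unremarkable. Use PCR to distinguish the floxed allele from the deleted one.

For mixtures, normalize floxed-exon qPCR to an unaffected locus and Cre-negative floxed cells. The retained fraction is r = 2^(−ΔΔCt). With two floxed alleles, discount between r and min(2r, 1) of the cells.

Confirmed escape tells you that mutants fail to persist or compete. It leaves open whether survival or proliferation is at fault, and it says nothing about mutants becoming memory cells.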